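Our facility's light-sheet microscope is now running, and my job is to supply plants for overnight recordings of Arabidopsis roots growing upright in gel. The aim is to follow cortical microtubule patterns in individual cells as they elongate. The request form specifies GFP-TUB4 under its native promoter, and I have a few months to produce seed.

Optical sectioning can't reveal filaments that the tagged protein hasn't entered, and ordinary GFP-TUB4 stays in the cytosol of root cells even when shoots label well. I'll therefore supply the T166A version, with alanine at tubulin's own position 166, which incorporates much better in roots. GFP goes on the N-terminus, and the native promoter stays because 35S expression impairs growth. Before booking overnight sessions, I'll confirm filaments in elongating root cells. With only qualitative evidence that such plants grow normally, I'll also compare their elongation and twisting with the parental line.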